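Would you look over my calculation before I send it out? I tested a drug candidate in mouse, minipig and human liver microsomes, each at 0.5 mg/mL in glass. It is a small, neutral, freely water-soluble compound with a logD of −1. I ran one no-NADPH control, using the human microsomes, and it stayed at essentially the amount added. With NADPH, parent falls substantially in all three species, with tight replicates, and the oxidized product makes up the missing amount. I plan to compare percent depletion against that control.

A fall in measured parent combines enzymatic conversion with any drug lost to surfaces or left behind during extraction. For hydrophobic drugs, the non-metabolic part can vary by tens of percentage points among microsome preparations, even at equal protein in glass. Another preparation's control can then account for all the apparent turnover, leaving no basis for even an approximate answer.

Your compound is freely soluble with a logD of −1, so it lacks the hydrophobic character behind that concern. Your measurements agree, because parent and product together account for the dose in every species. Go ahead with the comparison you planned.

For each species, calculate percent depletion as 100 × (parent in the control − parent with NADPH) / starting parent, using the same sampling time. Give the mean and replicate scatter, identify the control as human microsomes, and list measured and nominal starting concentrations. If you also want to compare rates, take them from the interval in which product increases linearly. There is no need to repeat the incubations for the depletion comparison.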